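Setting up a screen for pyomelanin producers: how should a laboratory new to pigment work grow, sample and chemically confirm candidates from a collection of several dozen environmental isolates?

Screen by colour, then confirm homogentisate by HPLC, since browning alone isn't specific.

1. Spot isolates on a suitable agar with and without 1 g/L tyrosine, including a known producer and a nonproducer. Incubate at 25 to 30°C for up to two weeks, looking for diffusible brown pigment enhanced by tyrosine.

2. Shake candidates in defined medium with 2 mM tyrosine, alongside uninoculated controls. Sample at each isolate's first colour, as homogentisate can largely vanish while the broth is still darkening. Timing varies, so bracket that point at intervals of 12 hours or less.

3. Spin, acidify supernatants to pH 2 to 3, filter and freeze promptly, as homogentisate oxidises readily.

4. Run on C18 with 0.1% formic acid and a shallow methanol gradient, detecting at 290 nm. Match a fresh standard by spiking and spectrum, or LC-MS if crowded.

5. Check that nitisinone suppresses pigment without stopping growth, which is especially useful when homogentisate doesn't accumulate.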